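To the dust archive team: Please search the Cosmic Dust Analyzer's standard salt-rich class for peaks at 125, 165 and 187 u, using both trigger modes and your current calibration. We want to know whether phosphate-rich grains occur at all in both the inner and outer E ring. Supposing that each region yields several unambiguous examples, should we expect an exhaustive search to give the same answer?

Reply: You would be searching a class defined by its typical members, and such definitions can exclude a subgroup that lacks the expected traits. Counting only visible organoids, for instance, overlooks progenitor cells that make tiny clones. In our spectra, triggering on Na⁺ removes that line, and phosphate grains, without chloride or carbonate clusters to identify them, probably fall outside the class. Their share then reads low, which is why abundance comparisons use impact-triggered spectra only.

For those losses to mislead you, however, your conclusion would have to depend on a proportion or an absence. Yours depends on presence, and overlooked grains cannot cancel unambiguous ones. With examples in both regions, an exhaustive search might lengthen the list but would give the same answer. We will search the standard class in both modes, as requested, and send the matches by region.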